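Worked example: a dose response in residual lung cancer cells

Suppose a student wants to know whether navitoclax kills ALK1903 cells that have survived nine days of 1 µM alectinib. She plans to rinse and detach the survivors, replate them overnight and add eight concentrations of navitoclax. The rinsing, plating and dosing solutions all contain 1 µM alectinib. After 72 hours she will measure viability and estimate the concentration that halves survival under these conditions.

A standard vehicle-normalized dose response answers this question. Replated persisters need extra attention when the inhibitor has been withdrawn and the conclusion assumes that its target is active again. In ALK1903 persisters, that assumption fails after one night, since ALK phosphorylation is still low. Here, however, alectinib is in every solution. The student is measuring what navitoclax adds to continuing ALK inhibition, so she has no recovery to demonstrate.

Her control wells should contain persisters from the same preparation, 1 µM alectinib and the same final solvent concentration as the treated wells. Wells of medium without cells provide the background. For each dose, percent viability is 100 × (treated signal − background) / (mean control signal − background).

She should plot these values against the logarithm of concentration, fit a four-parameter logistic curve and read off where it crosses 50%. After repeating the assay with independent persister preparations, she can report that concentration as the potency of navitoclax against persisters maintained on 1 µM alectinib.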